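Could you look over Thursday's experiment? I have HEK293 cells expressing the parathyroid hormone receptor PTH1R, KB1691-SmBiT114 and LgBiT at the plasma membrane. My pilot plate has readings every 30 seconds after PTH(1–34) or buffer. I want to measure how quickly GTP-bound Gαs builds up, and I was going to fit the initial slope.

That slope may mix two pathways, because PTH1R also activates Gq/11, and KB1691 responds to that too. Preincubate half your cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, keeping it present while recording. Give the rest matched 0.1% DMSO. In each group, divide wells by their baselines and subtract the buffer trace from the hormone trace. Fit the inhibited curve for Gs kinetics. The evidence comes from other receptors, so let the comparison decide: if your curves match, you can drop the inhibitor.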